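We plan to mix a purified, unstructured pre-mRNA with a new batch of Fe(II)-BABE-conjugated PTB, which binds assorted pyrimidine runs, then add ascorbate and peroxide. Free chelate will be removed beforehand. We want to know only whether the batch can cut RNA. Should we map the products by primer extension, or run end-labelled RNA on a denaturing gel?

An undiscriminating protein on a bare polymer can settle at many weak sites, so your conjugate may well cut away from its preferred positions. That would blur a contact map. For mapping, about 9% nuclear extract with tenfold excess conjugate can give a clearer pattern, probably because extract proteins cover those sites. But you are asking only whether cutting happens, and a cut at a weak site answers that as well as any other.

Keep the purified components and take the simpler route with end-labelled RNA. Run mock-conjugated cysteine-free protein alongside, and look for more fragments and less full-length RNA in the conjugate lane.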